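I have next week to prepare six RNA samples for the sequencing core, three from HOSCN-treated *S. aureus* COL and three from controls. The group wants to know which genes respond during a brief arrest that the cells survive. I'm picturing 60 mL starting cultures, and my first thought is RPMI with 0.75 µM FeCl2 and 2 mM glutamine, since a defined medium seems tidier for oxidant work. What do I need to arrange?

The medium comes first, and my instinct is wrong for this job. In that RPMI, COL carries on without notable delay even after 250 µM. I could spend all week remaking perfectly good HOSCN. LB is where I get an arrest, lasting about an hour at 135 µM and about two at 250 µM, with the usual growth rate afterward. RPMI might remove the oxidant faster, or its cells might be more tolerant. The cause is unknown, and I don't need it to choose LB.

For dose and timing, I'll take 176 µM and 30 minutes. That isn't established as the best combination, but it works and puts my harvest well inside the pause.

The stock has to be fresh. I'll run the lactoperoxidase reaction that morning, filter away the enzyme, and measure how much 2-nitro-5-thiobenzoate the filtrate bleaches. In a 1 cm cuvette, ΔA412 times the dilution factor, divided by (2 × 14,150), gives molarity. Each treated flask, at a final volume of 30 mL, will need 5.28 µmol.

I'll start three LB cultures from separate colonies. At an OD540 of 0.5, I'll plate dilutions for baseline counts, divide each culture, and give one flask HOSCN and its partner the same volume of buffer. Half an hour later I'll collect cells for RNA and plate again, leaving enough behind for about four hours of density readings.

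Can I skip the plating if the curves recover? No, because survivors of partial killing would regrow too. I need to see that counts haven't dropped below baseline. I also want a Northern for *merA*, the HOSCN reductase gene, before submission. It should rise roughly 30-fold there, and around 100-fold in the eventual sequencing data.

I'll make LB and plates on Monday, treat on Tuesday, and submit once the counts and blot pass.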